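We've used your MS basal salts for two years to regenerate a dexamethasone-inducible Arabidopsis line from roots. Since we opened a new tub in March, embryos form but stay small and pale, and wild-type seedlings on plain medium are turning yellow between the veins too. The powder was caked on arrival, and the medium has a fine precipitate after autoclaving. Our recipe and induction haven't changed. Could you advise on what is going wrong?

The new tub is the likeliest cause, and the symptoms suggest that your cultures are short of available iron. Yellowing between the veins is typical, and seeing it in wild-type seedlings rules out the transgene and dexamethasone as its source. Caking indicates that moisture got in, and the precipitate may be iron coming out of solution as phosphate or hydroxide. Please stop using this tub, since drying or grinding will not reliably restore it.

To confirm this, sow wild-type seed on three media made on the same day, and compare them after 10 to 14 days:

- Use the suspect salts alone to reproduce the problem.
- Use the suspect salts plus 50 to 100 µM Fe-EDTA, filter sterilised and added after autoclaving. Green seedlings here identify iron as the shortage.
- Use another lot or another supplier's MS. Clear medium and healthy seedlings implicate the tub.

If only the other lot works, the powder may also be short of available magnesium or manganese. Iron deficiency shows first in the youngest leaves, and magnesium deficiency in the oldest.

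If both lots precipitate and give yellow plants, recalibrate your pH meter and confirm pH 5.7 to 5.8, because high pH makes iron less available. Then check your water purifier and that the autoclave holds 121 °C for only 15 to 20 minutes, without the medium sitting hot for hours afterwards.

Don't wait for the results to rescue your embryos. Move them to medium made from different salts, or the iron-supplemented medium as a stopgap, keeping to your usual dexamethasone schedule. New growth should be greener within about two weeks. Start new inductions with roots grown on good medium, and treat data collected since March with caution.

Please send us the lot number, delivery date and photographs of the powder and precipitate with a request for replacement from a different lot, and keep the tub for testing. Store its replacement tightly closed and, if refrigerated, let it reach room temperature before opening to prevent condensation.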